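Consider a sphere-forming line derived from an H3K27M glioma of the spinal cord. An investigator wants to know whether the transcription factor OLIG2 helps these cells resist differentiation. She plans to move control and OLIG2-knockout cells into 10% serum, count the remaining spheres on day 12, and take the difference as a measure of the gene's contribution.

A day-12 count can miss even an all-or-none effect. In the pontine line DIPG-XIII, controls and ASCL1 knockouts both attach and lose their spheres in serum. Two to three weeks of increased death follow, after which only the controls grow floating spheres again. Early resemblance is therefore a poor guide to the outcome.

A spinal line may follow the same course, although some pediatric glioma lines may never regrow spheres. Begin with a few flasks per genotype, using cells that have never been in serum. Keep matching cultures in stem medium to detect general growth defects. Return floating cells at each feed, inspect weekly, and continue through the die-off. At four to five weeks, average the sphere counts from ten random low-power fields and multiply by flask area divided by field area. Collect spheres and attached cells separately for expression work, since attached controls can come to resemble knockouts.

The investigator should adopt the later count if her pilot controls regrow, and choose another assay if they have no spheres by about ten weeks.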